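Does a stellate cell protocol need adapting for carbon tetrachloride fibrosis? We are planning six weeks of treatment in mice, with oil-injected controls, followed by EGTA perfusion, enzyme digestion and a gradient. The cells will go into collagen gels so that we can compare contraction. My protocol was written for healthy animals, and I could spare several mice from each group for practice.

Your fibrosis model is the detail that matters. With a different one, the choline-deficient, amino acid-defined, high-fat diet, antibiotic-free preparations are consistently contaminated by bacteria although chow preparations stay clean. That is known from one facility and is not established for carbon tetrachloride. Practicing on healthy mice alone would miss it.

Use your spare diseased mice and chow-fed controls for antibiotic-free isolations, with sterilized tubing and sterile-filtered enzymes. Before perfusing, aseptically tie off and remove a small lobe. Plate its homogenate, enzyme buffer from the tubing outlet and a saline handling blank on blood agar. Watch the final cells microscopically for a week in antibiotic-free medium.

If the blank grows, repeat. If the buffer grows, resterilize and repeat. Liver growth well above chow indicates live tissue bacteria, while contaminated cells alone leave the source unknown. In either case, add 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin to everything after EGTA, for both groups. If all stays clean, keep your buffers and those exact precautions, and monitor the cultures.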